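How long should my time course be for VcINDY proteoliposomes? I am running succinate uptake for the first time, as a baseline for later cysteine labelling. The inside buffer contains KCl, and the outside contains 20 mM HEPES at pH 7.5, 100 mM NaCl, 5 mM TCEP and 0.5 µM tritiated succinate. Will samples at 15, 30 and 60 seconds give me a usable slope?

Your outside buffer holds ten thousand TCEP molecules for every succinate, and each has three carboxylates. Expect counts near background, which longer sampling is unlikely to fix. VcINDY appears to recognise two properly spaced carboxylates while tolerating extra bulk, so a larger molecule can still block uptake.

Drop the reductant or lower TCEP to 0.5 mM. You could also use 5 mM β-mercaptoethanol, though you must remove it before cysteine labelling. Run your three time points under those conditions and your original one, each with a no-protein control. Match sodium and potassium, and measure pH after adding TCEP, because the hydrochloride is acidic. Choose a condition whose initial slope equals the slope without reductant.

If 5 mM TCEP inhibits and equimolar β-mercaptoethanol does not, reduction is probably not responsible. How TCEP binds remains unsettled, so see whether extra succinate brings uptake back before calling it a competitor. Retest the limit if you change transporters, and assume any millimolar additive with several carboxylates inhibits until you have checked, although some will prove harmless.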